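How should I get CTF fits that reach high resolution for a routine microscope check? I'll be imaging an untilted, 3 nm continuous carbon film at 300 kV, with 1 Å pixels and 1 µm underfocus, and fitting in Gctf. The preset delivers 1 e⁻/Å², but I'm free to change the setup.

Best answer: Whenever fine detail fades, ask whether it is buried in noise or smeared by the specimen, since collecting longer only cures the former. In untilted cellular lamellae, raising the dose from about 1 to 9 e⁻/Å² lifts the confidence score but barely extends the fit. Their limit follows thickness, probably because different depths produce Thon rings that fall out of step.

That requires appreciable depth, and your film has just 3 nm. Its two faces are at practically the same defocus, so their rings coincide. At your preset, shot noise is what hides the outer ones.

Simply give it more electrons. Record a movie totalling 20–30 e⁻/Å², align the frames, and fit the sum as usual.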